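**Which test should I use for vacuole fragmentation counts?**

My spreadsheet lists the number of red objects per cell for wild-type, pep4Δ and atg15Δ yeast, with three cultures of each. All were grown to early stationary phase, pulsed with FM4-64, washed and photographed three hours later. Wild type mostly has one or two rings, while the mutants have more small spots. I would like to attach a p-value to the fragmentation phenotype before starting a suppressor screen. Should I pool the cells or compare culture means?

**Best answer:** Compare culture means, but first establish that those spots are vacuoles. FM4-64 passes through endosomes on its way in. Delivery takes around 30 minutes in log phase and around 3 hours in early stationary wild type. Both of your mutants are slower again, so dye still in transit could produce your phenotype. Your screen might then pick up changes in dye transport.

Look in your existing images for red at the cell surface, a sign of unfinished delivery. Next, follow each strain through chases of 3, 4 and 5 hours. Record the proportion with clean rims and the proportion with peripheral or spotty signal, using transmitted light to see where the vacuole really is.

Repeat the counts at the shortest reliable chase for each genotype. Offset the pulses so that culture ages match at imaging, and include wild type at the longer chase too.

The delay is only qualitatively described, and extra hours are not known to overcome it. If spots persist, count vacuoles with transmitted light or a validated independent marker, and report the incompletely labelled fraction.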